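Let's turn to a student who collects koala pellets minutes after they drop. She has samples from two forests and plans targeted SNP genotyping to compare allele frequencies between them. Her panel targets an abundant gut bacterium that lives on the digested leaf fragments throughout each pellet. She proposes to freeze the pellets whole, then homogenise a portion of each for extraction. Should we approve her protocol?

Recall when freezing whole pellets causes trouble. If you want the animal's own genotype, you depend on cells coating the surface, and you should shake those into lysis buffer before freezing, since later shaving can lose most loci.

But whose SNPs is she reading? They belong to a bacterium spread through the pellet, so the bulk material is exactly what she needs. We can approve her plan. She should freeze promptly, homogenise, extract with a standard faecal kit including bead beating, and treat samples from both forests identically.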